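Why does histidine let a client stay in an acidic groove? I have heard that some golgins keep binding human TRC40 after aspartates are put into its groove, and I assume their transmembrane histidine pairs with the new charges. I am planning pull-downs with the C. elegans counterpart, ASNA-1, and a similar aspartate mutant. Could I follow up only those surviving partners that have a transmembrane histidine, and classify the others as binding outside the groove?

The retention is real, but you are surer of the reason than the evidence allows. Golgin-84, CASP and giantin all survive the aspartates, and all have a central transmembrane histidine. Golgin-84 binding falls substantially with lysines at the same positions, which would fit your idea. CASP, though, binds both mutants better than the parent trap, and attraction to aspartate cannot explain that. It is also conceivable that TRC40 grips another feature, such as the coiled coil, and that the lysines weaken that grip on golgin-84 indirectly.

Since these proteins are all golgins, the histidine could simply be incidental. It would be a shaky filter even in human cells, and the worm protein could have different exceptions or none.

Make the matching lysine mutant. Pull down empty vector, parent and both mutants in parallel from cytosol without detergent or crosslinker, normalize to bait, and check that a known client drops with the aspartates. Loss with either mutant shows groove sensitivity, while above-background binding to both points tentatively elsewhere. Drop the histidine filter and put every survivor through that comparison.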